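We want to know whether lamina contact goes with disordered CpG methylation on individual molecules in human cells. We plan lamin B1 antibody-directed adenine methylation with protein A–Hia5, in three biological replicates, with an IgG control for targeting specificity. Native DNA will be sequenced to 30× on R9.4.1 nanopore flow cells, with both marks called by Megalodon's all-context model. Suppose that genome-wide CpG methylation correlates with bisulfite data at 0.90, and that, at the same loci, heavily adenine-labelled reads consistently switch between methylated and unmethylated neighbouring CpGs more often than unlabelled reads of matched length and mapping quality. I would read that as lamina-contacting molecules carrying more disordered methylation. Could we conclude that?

The comparison is between heavily labelled and unlabelled reads at the same loci. Matching locus, length and mapping quality removes most differences in sequence and alignment, while IgG tests whether labelling depends on the antibody. The remaining question is whether CpGs are called equally accurately in both groups.

An R9.4.1 pore produces a current determined by roughly five or six bases at once. A methyladenine near a CpG therefore alters the same signal used to call that cytosine. An all-context model can report both marks, but that does not establish that it separates them when they occur together. Only the labelled reads face this difficulty.

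Scattered miscalls look like disorder. In a uniformly methylated stretch with an independent error rate e, neighbouring calls disagree with probability 2e(1 − e). For illustration, raising the error from 5% to 10% raises apparent switching from 9.5% to 18% with no biological change.

The existing checks do not exclude this. The bisulfite correlation compares averages across molecules and can remain high despite extra errors in a labelled minority. IgG reads carry little methyladenine, so they scarcely test the interference. Replicates would reproduce a systematic error, and mapping quality does not measure modification accuracy.

A discriminating test must add adenine methylation while leaving CpG patterns unchanged. Purified DNA from the same cells can be split, with one portion treated with Hia5 to comparable local labelling densities and the other mock-treated. After identical sequencing and calling, any added switching at the same loci estimates the artefact.

The conclusion therefore does not yet follow, because the label itself could generate the result. The split-DNA control should be run, and lamina contact linked to disordered methylation only if the observed excess clearly exceeds what labelling alone produces.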